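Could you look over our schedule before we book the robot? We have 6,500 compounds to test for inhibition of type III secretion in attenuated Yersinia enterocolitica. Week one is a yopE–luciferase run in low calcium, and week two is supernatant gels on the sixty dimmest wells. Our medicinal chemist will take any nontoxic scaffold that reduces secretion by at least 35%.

Your chemist's 35% lies well below the roughly 70% block that seems necessary for feedback to dim a yop reporter. Acceptable scaffolds could stay fully bright, so picking more wells is unlikely to find them.

That threshold is loosely established, so begin by comparing light with secretion gels using a partial inhibitor. Unless they track together, spend week one measuring secreted YopM–β-lactamase with nitrocefin for all 6,500 compounds. Scale the results between vehicle and secretion-null controls, allow for cell density, and send reproducible reductions to gels even when luminescence is normal.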